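A dental researcher would naturally assume that a richer mineral solution regrows enamel better. Yet concentrated calcium phosphate can bury a crystal-guiding coating under disordered deposits, probably because mineral precipitates on its own. Slower growth in artificial saliva lets aligned crystals form.

Plant biologists meet something similar when they soak gourd seeds in bacteria that deliver a gene-silencing construct. The density customary for leaves silences far fewer seedlings than a dilute suspension does, possibly because it stresses them. In both cases, the useful result peaks at a moderate setting.

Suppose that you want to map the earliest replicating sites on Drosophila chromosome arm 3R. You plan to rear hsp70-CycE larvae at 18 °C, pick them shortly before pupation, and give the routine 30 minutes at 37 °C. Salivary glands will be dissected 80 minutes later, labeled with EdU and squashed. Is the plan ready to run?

One setting has been inherited at full strength, although the job needs an orderly response. A strong stimulus can disturb the very system that has to respond to it. Here heat corresponds to the mineral concentration or bacterial density, and simultaneous entry into S phase to the aligned crystals or silenced seedlings. Expect few early nuclei at 80 minutes, and mixed stages if you wait, so that later sites could be mapped as early ones.

Change the temperature before running it. A 37 °C shock delays and scatters entry, probably because cells recover unevenly from a block on transcription. After 35 °C, entry spans about 20 minutes. That figure comes from qualitative experience with these glands, and may not be the exact optimum.

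1. Keep to larvae about to pupate, whose natural S phases have largely ended.
2. Hold them at 35 °C for 30 minutes, and let them recover at room temperature.
3. Confirm your stock's timing every ten minutes from 60 to 100 minutes, beside unshocked larvae.
4. For mapping, dissect at 70–90 minutes, label in 4 µM EdU for 7–10 minutes, and fix immediately.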